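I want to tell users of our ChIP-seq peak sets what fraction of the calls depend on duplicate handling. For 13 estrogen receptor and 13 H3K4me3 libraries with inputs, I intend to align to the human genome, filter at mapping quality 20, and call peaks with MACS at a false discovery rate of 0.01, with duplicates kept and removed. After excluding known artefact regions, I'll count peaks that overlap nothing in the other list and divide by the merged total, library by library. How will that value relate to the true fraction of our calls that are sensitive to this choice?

I first ask what makes this number move. Both lists come from the same reads, and MACS is deterministic, so if duplicate handling had no effect, the lists would match and I'd get zero. There is no resampling noise to subtract. I would just make sure the retained run uses --keep-dup all, since MACS otherwise discards duplicates itself.

Could something else produce the signal? Repeat pile-ups could, but the mapping filter, inputs and artefact exclusion should remove most of them, and any remaining call that appears under only one setting really does depend on the choice. The same goes for marginal peaks that cross the threshold because the depth or background estimate changes.

Could overlap hide anything? A peak might widen, split or shift its summit while still overlapping its counterpart, particularly for H3K4me3. That matters to someone using exact boundaries, but the locus is still called either way, so it doesn't bias a statement about presence or absence. Counting unmatched peaks as merged regions keeps the numerator and denominator in the same units.

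So I'd expect your value to equal the fraction you want, for these libraries and this pipeline: it directly measures the share of all merged peak regions whose detection depends on keeping or removing duplicates. I'd report it per library, describing it as calls gained or lost at a false discovery rate of 0.01.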